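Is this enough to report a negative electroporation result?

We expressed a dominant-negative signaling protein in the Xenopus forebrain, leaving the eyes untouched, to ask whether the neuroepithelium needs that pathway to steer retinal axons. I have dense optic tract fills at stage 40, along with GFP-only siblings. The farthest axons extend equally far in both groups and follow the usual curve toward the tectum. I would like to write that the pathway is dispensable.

Best answer: So far you have shown that some axons can complete the trip. Losing cues at the mid-diencephalic turn can halt a large share of them without sending any astray. The remainder still draw a normal curve and a normal axon front, but they form a thinner bundle.

Have a colleague code your images. Locate the turn from landmarks defined in the GFP controls, and settle beforehand what counts as an edge and how far along the tract you will look. Measure straight across the bundle at the turn, then across its widest part beyond the turn. Divide the second width by the first. Do this for all good fills, however normal the tectum looks. A tract that ends entirely at the turn scores zero, and one that falls short of it is counted separately.

Expect about 1 in the siblings. If your construct gives lower values, check that the downstream bundle really has narrowed and that axon tips collect at the turn. That would indicate partial stalling, and "dispensable" would be wrong.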